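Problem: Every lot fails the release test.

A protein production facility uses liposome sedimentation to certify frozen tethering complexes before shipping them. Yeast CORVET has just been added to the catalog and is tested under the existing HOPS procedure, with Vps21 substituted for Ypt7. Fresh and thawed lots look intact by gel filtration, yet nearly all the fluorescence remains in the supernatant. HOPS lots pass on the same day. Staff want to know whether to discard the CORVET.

The telling detail is that the Rab was changed while the membranes stayed the same. A HOPS procedure normally specifies 1–2 mol% PI3P, whereas yeast CORVET requires about 10 mol% for a strong signal. Passing HOPS lots show only that the assay works. Keep the CORVET and retest it as follows.

1. Raise long-chain PI3P to 10 mol% and lower dilinoleoyl PC to 37.6 mol%. This is the main correction.
2. Complete the mixture with 18 mol% dilinoleoyl PE, 18 mol% soy PI, 8 mol% ergosterol, 4.4 mol% dilinoleoyl PS, 2 mol% dilinoleoyl PA, 1 mol% diacylglycerol and 1 mol% fluorescent PE. Do not adopt a cheaper background for routine testing. Neither dilinoleoyl PC/PE alone nor a palmitoyl-oleoyl equivalent supports efficient tethering, even with PI3P raised.
3. Extrude the hydrated lipids to 100 nm.
4. Supply prenylated Vps21 as its GDI complex at one molecule per 1,000 lipids. Incubate with 20 mM EDTA and 1 mM GTP at 30 °C for 30 minutes, and then add 25 mM magnesium chloride.
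5. Mix 100 nM CORVET with 0.17 mM lipid and leave it for 10 minutes at 27 °C. Set up buffer-only and Rab-free tubes in parallel.
6. Measure total fluorescence, centrifuge at 2,500 × g for 5 minutes, and measure the supernatant.
7. Compute the tethered fraction as 1 − (supernatant / total). An active lot should clearly exceed both controls.

If the signal stays low, verify the lipid stocks and Rab loading before rejecting the protein.

The recommended level comes from sparse data and may move with vesicle size, Rab density or protein concentration. Before fixing a release specification, run a PI3P series reaching at least 10 mol%, with PC equal to 47.6 minus the PI3P percentage. Validate separately for CORVET from other species or for any fusion test.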